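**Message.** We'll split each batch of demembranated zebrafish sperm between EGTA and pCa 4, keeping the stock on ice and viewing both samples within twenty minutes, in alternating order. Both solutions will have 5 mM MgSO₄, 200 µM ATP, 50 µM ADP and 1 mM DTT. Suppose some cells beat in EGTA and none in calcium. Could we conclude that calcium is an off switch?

**Reply.** Ageing of the preparation is the obvious objection, but your prompt, alternating observations take care of it.

The weaker point is inferring a lost ability from one set of conditions. A treatment can shift or narrow the range over which something works, and from a single point that resembles abolition. Thus a bacterial mutant may appear to get no antibiotic protection from indole at the standard dose, yet be protected at another.

Your single point is 200 µM ATP, and you would be crediting calcium with an arrest that depends on both. As ATP rises, zebrafish flagella cycle faster but fewer reactivate, by an unknown mechanism. At pCa 4 they can fail completely at 150–200 µM, yet beat at 50 µM. Movement in EGTA therefore doesn't vindicate the recipe.

Keep your ADP, which makes frequencies less variable, and test 50, 100, 150 and 200 µM ATP in both solutions. Slow, asymmetric beating should appear in calcium at the low end. Make your comparison at whichever concentration keeps most calcium-treated cells going steadily.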